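**Checking apparently precise P-element excisions**

A lethal Drosophila P-element excision line with no transposon remnant can still be an allele of the targeted locus and can carry a tiny indel 1–2 kb from the insertion site. Sequencing only that site misses such changes, so you may call the excision precise and discard a useful allele as a background mutation.

The evidence for distant indels is thin, resting on lethal excisions of one insertion, P{KG09113} at *acal*. The frequency and distance of such indels shouldn't be assumed for other insertions. They may arise during excision repair and cause the lethality, or they may be incidental variants, with the real lesion elsewhere in the region.

At any locus, a clean insertion site says nothing about unread flanks, and a routine gel cannot reveal a change of a few bases.

**Procedure**

For a recessive phenotype, start with the cross by default, since it costs less than a lost allele. The sequencing that follows is a workable way to find candidate lesions.

1. Cross the excision line and its parental insertion stock to a deficiency spanning the locus. If both complement, outcross and look elsewhere. If only the excision line fails, keep it and continue.
2. Test complementation against independent alleles and mutations in neighboring genes.
3. Extract DNA from homozygotes. For lethal lines, select nonfluorescent embryos from a stock with a GFP balancer.
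4. Sequence the whole transcribed region and its flanks, about 5 kb for a small gene, including amplicons of normal size.
5. Compare with the parental stock, background strain, reference assembly and other alleles. The reference alone cannot distinguish new changes from existing polymorphisms.
6. Confirm any unique change by independent PCR and treat it as a candidate. If there is none, try widening the window first.
7. Test transgenic rescue. Rescue ties the phenotype to the region in the construct, but does not identify the causal bases. Normal transcript levels do not rule out a defective gene.

**When the usual approach is enough**

A local PCR and sequence read suffice if you only need to know whether the element has left. Breakpoint sequencing suffices when a deletion from the insertion site removes the gene and a transgene rescues the phenotype.

Whether normal revertants carry distant changes isn't established, so take the cheap precaution of sequencing any that will serve as a key control. Choose one whose gene and flanks match the parent.

Blame an unrelated mutation when a spanning deficiency complements the recessive phenotype and the phenotype recombines away from the locus. If the line fails to complement, keep it and sequence the whole gene.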